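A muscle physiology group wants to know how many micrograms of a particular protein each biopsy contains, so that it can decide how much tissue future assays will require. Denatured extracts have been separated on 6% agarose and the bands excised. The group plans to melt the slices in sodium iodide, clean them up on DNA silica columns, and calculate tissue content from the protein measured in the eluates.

Measured protein equals true content multiplied by recovery, so protein stranded on silica inflates the apparent tissue requirement. Failed elution appears to be the main loss, possibly from oxidation during melting. Therefore, add about 1% fresh DTT before heating, since adding it only at elution is insufficient. Dissolve at final concentrations of 5 M NaI and 1 M NaCl, just below pH 5, load, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. Recovery remains uncertain, so process a known amount alongside and divide each result by the fraction recovered.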